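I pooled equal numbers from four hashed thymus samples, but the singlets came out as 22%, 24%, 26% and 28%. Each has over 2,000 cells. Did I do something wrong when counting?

No, that's a very good pool. You aimed for 25% each and every sample landed within three percentage points, or about 12% of its target, which is as close as routine cell counting can be expected to get.

Counting 100 cells on a hemocytometer carries about 10% sampling error by itself, and even counting 400 leaves about 5%. Pipetting, cells settling in the tube, and small differences in viability or hashtag staining all add a little more. Thymocytes are also small and fragile, so samples counted identically won't survive loading and quality filtering in exactly the same numbers.

With over 2,000 cells each, you can go straight on with the analysis. There's no need to downsample or correct for the difference. When comparing cell types, express each as a fraction of its own sample's singlets, and for differential expression between groups, treat each thymus as the replicate, for example by summing counts per sample within each cell type. Do look at the distributions before setting a minimum UMI or gene cutoff, because small double-positive thymocytes contain little RNA and are easily filtered out by accident.

For the next pool, I'd keep doing what you did, counting after the final wash and mixing each tube just before taking its aliquot. I'd only investigate if a sample came back at around half its expected share. In that case, lots of hashtag-negative cells would point to weak staining, while few negatives would point to counting or cell loss.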